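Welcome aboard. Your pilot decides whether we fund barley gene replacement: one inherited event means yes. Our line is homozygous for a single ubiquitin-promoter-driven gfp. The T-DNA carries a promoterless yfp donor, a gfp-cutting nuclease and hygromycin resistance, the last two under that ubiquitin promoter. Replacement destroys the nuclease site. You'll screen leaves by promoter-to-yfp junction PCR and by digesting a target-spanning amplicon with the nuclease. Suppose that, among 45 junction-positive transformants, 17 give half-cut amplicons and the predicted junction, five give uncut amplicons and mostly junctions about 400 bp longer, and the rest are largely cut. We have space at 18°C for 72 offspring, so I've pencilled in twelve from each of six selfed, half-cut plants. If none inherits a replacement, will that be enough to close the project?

A negative result would be persuasive if the six parents were known to carry a replacement throughout. A selfed heterozygote passes it to three quarters of its offspring, so twelve would almost never miss it. Even three would detect it 98% of the time.

The leaf assays do not establish that genotype, however. Ordinary end joining also destroys nuclease sites and is usually much commoner than replacement in plants. Junction PCR can detect a tiny minority of cells, and the ubiquitin promoters beside the donor could allow spurious products through template switching. A half-cut, junction-positive plant could therefore carry an indel in one allele and little or no heritable replacement.

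The limiting number is then parents. If only one of the 17 transmits as a heterozygote, choosing six misses it 11 times in 17, or 65%. Sampling twelve offspring instead of three buys under two percentage points of detection within that family. Chimerism does not rescue the design, since rare transmission spread evenly among parents is detected equally well by any 72 offspring.

The five uncut plants also deserve space. Their longer junctions could reflect one-sided or rearranged insertions, but loss of essentially all target sites suggests early or strong nuclease activity, and a dominant aberrant product does not exclude a correct allele or germline sector. The largely cut plants retain mostly intact targets and are weaker candidates.

Finally, zero among 72 independent offspring still allows an average transmission rate of about 4% at 95% confidence, and clustering within six families weakens that bound.

The pencilled design would clearly not justify closure, although success elsewhere remains uncertain. Sow three offspring from each of the 17 half-cut plants and four from each of the five uncut plants, 71 in all. Confirm any positive by sequencing across the whole locus from primers outside the donor homology.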